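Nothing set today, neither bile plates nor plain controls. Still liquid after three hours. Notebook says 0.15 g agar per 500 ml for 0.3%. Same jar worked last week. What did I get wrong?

You slipped a decimal place. A 0.3% gel is 0.3 g per 100 ml, so 500 ml needs 1.5 g of agar. Your 0.15 g gave 0.03%, which won't set however long you leave it. That explains both the bile plates and the controls, and there's no reason to suspect the jar.

Discard these and make a fresh batch with 1.5 g per 500 ml. Swirl well after autoclaving, cool to about 50 °C, add the bile as usual and pour about 25 ml per plate. Leave them level for a few hours and keep them lid up, since even properly set swim agar is very soft.

Correct the notebook and any recipe you copied it from, and check the bile calculation while you're there in case the same slip crept in.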